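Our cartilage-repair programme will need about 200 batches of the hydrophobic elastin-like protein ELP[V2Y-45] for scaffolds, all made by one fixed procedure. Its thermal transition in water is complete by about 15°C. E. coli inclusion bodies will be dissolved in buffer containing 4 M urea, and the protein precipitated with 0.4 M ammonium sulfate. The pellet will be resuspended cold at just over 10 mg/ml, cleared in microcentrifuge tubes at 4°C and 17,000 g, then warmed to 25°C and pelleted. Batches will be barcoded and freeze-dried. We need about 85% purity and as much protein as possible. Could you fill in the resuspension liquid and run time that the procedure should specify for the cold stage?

The cold spin is meant to remove debris while the elastin-like protein stays dissolved, and the usual choice would be cold buffer and ten to twenty minutes. That takes for granted that the protein is truly dissolved at 4°C. We know only that its transition is complete by about 15°C, so it may begin considerably lower. Tyrosine-rich chains are sticky, and both the high concentration and the ammonium sulfate left in the pellet favour association. Even a fairly clear suspension could therefore contain small aggregates of product, which a long spin would discard unnoticed.

The liquid should give us as much room below the transition as is practical. Saline or phosphate buffer would lower the transition further. Keeping 4 M urea would help the protein dissolve, but it would also keep contaminants dissolved and raise the transition, putting recovery at 25°C at risk. Water avoids both problems, matches the conditions in which the transition is known, and adds nothing to the freeze-dried material.

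For the time, consider how quickly particles settle. At 17,000 g in cold water, dense debris half a micrometre across travels the few centimetres of a small tube in roughly two minutes. Settling speed goes with the square of diameter, so particles of 0.2 micrometres need over ten minutes. A longer run thus adds little removal of coarse debris while steadily collecting any fine product aggregates.

A short spin will leave some fine contamination. That is tolerable because inclusion bodies are already enriched, the warm spin leaves soluble impurities behind, and the target is only 85%.

Specify ice-cold ultrapure water and a 2-minute spin at 17,000 g and 4°C. Prechill the rotor and tubes, and transfer the supernatant immediately. I am confident about water and moderately confident about the exact time, which is kept short because product loss through cold aggregation is a real, though unproven, risk.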